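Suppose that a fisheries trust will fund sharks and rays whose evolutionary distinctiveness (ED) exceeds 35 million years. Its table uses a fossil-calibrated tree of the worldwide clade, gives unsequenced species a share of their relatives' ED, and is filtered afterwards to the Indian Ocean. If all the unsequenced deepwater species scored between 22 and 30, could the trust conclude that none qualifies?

Restricting a tree to one region can distort ED, but here the filtering follows the calculation.

More troubling is that one class of cases is valued using quantities belonging to another, whose peculiarities then enter the answer. Molecular modellers meet this when a charge-distribution correction tuned on small alcohols is applied to glucose, leaving its simulated hydrogen bonds too weak.

Sequenced fishes correspond to the alcohols, and deepwater species to glucose. A share of a relative's score probably misses any long branch unique to the recipient. In land vertebrates, sharing can run roughly 30–50% low, so a listed 25 might represent 36 to 50. The trust could be rejecting eligible species. For sharks this is only a suspicion, particularly as labs' results conflict.

The imputed scores cannot justify exclusion on the same footing as tree-derived ones. Check them by sampling complete dated trees, with missing species constrained to their genera or families, and comparing each median ED with 35. If that is impossible, assess those species separately. Admit any whose split from its closest living relative is independently dated beyond 35 million years, and list those lacking evidence either way as unresolved.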